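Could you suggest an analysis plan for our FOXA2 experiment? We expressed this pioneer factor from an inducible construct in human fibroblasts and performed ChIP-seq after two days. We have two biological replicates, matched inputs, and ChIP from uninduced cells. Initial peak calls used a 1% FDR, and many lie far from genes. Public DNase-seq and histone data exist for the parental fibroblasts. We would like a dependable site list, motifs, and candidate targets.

A standard analysis of all your reproducible peaks is appropriate. Distal calls deserve extra suspicion when a protein can only occupy accessible DNA. In that case, peaks in closed chromatin tend to fail validation, and I would remove anything outside a DNase map. FOXA2, however, is a pioneer that can engage nucleosomal DNA. Sites that were closed in the parental fibroblasts are an expected result, so keep them.

1. Check mapping quality, library complexity, and enrichment in each replicate. Handle duplicates and remove blacklisted regions as you normally would.

2. Call peaks for each replicate against its own input. Retain those found in both at your 1% threshold, or run an irreproducible discovery rate analysis starting from more relaxed calls.

3. Compare the induced and uninduced ChIPs. Set aside peaks that are equally strong without induction, since they probably reflect background or antibody cross-reactivity. What remains is your site list.

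4. Search about 250 bp around each summit for motifs, using background sequences of similar GC content. Look for a forkhead motif concentrated near the summits. Analyze promoter and distal sites separately, because their sequence composition differs.

5. Choose a dozen or so sites at random across the range of peak strengths and test them by qPCR in two new ChIPs, including uninduced cells. Normalize to input and divide by the average of two negative regions. Twofold enrichment is a reasonable criterion for binding.

6. Link sites to nearby genes and describe these as candidate targets. Binding alone does not establish regulation, so RNA-seq before and after induction would help you rank them.

7. Use the parental DNase and histone tracks to label the prior state of each site. These labels should have no bearing on whether a site stays in the list. The previously closed sites may well be the most interesting ones you have.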